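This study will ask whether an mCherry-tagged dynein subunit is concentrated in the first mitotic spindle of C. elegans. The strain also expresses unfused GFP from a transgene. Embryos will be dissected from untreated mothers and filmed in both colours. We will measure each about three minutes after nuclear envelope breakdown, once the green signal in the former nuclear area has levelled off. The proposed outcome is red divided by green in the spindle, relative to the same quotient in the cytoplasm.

Use the GFP channel as the reference and calculate the outcome as proposed.

Division by a reference misleads when the reference itself gathers in the measured region. Injected dextran does this in early C. elegans embryos, accumulating in the spindle region after the envelope breaks down and making proteins look less enriched than they are. Our reference is free GFP made by the animal, and it disperses after breakdown in these embryos. Whether dextran's behaviour comes from the polymer or its attached dye is unresolved, but our embryos contain neither. Free GFP does begin concentrated in the nucleus, and the chosen time point falls after that signal has settled.

The analysis will proceed as follows.

1. Identify the frame of envelope breakdown in each movie and select the planned measurement frame about three minutes later.
2. Subtract background from each channel, and correct each for its own photobleaching.
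3. Outline the spindle. Cover any bright centrosomes, which form the spindle poles, with circles 4.09 µm across, and leave those pixels out of both channels.
4. Outline a region of cytoplasm away from the spindle and the cell edge.
5. Record mean red and mean green intensity in each region, using identical outlines for the two colours.
6. Calculate enrichment as (spindle red ÷ spindle green) ÷ (cytoplasmic red ÷ cytoplasmic green).
7. Plot one value per embryo, and give the mean and its confidence interval.

A value of one means that the subunit is distributed between spindle and cytoplasm just as free GFP is. A value above one means that it is more concentrated in the spindle than that passive protein. We will run this analysis on the planned movies and report the result as enrichment relative to free GFP.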